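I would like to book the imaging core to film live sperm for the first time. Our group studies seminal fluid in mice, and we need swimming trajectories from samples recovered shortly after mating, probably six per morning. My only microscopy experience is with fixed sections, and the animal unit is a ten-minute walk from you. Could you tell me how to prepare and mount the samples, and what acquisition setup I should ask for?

Ask for an inverted microscope with 10x phase contrast, a 37°C enclosure and a camera that records at least 60 frames per second. Bring coated chambers, because fresh ejaculated mouse sperm tend to stick to glass by their heads even with BSA, spoiling their trajectories. Book a practice session with a fresh post-mating sample first, since epididymal sperm won't reveal this, and confirm that the room accepts fresh animal material.

- As a starting coating, dip warm, clean slides and coverslips in molten 0.5 to 1% agarose in water, drain and dry. Test against plain glass, aiming for about 10% or fewer stuck, with tails beating normally. If sticking persists, try poly-HEMA.
- Recover the uterine contents at a fixed time after mating, say 30 minutes, into about 0.5 ml of warm HEPES-buffered HTF with 4 mg/ml BSA, which needs no CO2.
- Carry the capped tubes in an insulated box at 37°C. The walk is fine provided they don't cool.
- Dilute to about 1 to 2 million sperm per ml so that tracks rarely cross, using wide-bore tips and avoiding clumps.
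- Make a chamber 80 to 100 µm deep with double-sided tape spacers, coated faces inward. Rehydrate with warm medium, drain and load. Let any drift stop before filming.
- Record five to ten fields for two seconds each, with exposures of about 2 ms, aiming for 200 sperm. Save uncompressed files with the pixel size and frame interval. Analyse free swimmers and report each male's attached fraction.

For six samples, book about three hours, with the heating on an hour beforehand. Swimming and stickiness change with time, so stagger the matings and dissections to film each sample at the same delay, ideally with a colleague delivering them, and alternate your experimental groups through the morning.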